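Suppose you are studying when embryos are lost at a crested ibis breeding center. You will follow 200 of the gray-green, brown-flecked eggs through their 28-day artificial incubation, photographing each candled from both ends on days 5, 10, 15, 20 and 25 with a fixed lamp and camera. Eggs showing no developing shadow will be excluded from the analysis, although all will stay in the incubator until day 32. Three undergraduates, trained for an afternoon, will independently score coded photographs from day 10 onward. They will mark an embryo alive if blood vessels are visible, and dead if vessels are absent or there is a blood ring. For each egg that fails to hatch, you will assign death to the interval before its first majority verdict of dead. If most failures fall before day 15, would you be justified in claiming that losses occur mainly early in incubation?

Each date of death here is really the date when two students first saw a blood ring or failed to see vessels. I need to know how closely that follows the death itself. Coded photographs and a fixed lamp remove most of my concern about expectation and changing illumination, and majority voting should absorb occasional slips by beginners. Excluding eggs with no shadow will discard some very early deaths along with infertile eggs, but that understates early loss, so it could not create an early excess.

Can a living embryo fail to show vessels? These shells are pigmented and flecked, which dims the transmitted light and hides fine lines. An egg could show enough shadow to enter the study while its vessels remain invisible in a photograph. As the embryo grows, it also blocks more of the light. The students have no category for an unreadable egg, so they must call it dead. All three would make the same mistake, and their agreement would look reassuring.

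Consider an embryo that dies on day 26 inside a shell that hid its vessels on day 10 or 15. The rule assigns its death to before day 15, and no later photograph can reverse that verdict. Its failure to hatch then seems to confirm the score. Enough such eggs would turn mainly late losses into apparently early ones, directing the center's attention away from conditions around hatching. I cannot tell how often this would happen, but it could plausibly produce the whole result.

The eggs that hatch offer a test, because they were certainly alive in every photograph. Any dead verdict among them is false, yet an analysis confined to failures would never reveal it.

I would not make the claim from these scores alone. I would count the false verdicts among hatched eggs, and open every unhatched egg on day 32 to estimate its developmental stage. Decay will blur exact ages, but a small early embryo is readily distinguished from a nearly formed chick.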